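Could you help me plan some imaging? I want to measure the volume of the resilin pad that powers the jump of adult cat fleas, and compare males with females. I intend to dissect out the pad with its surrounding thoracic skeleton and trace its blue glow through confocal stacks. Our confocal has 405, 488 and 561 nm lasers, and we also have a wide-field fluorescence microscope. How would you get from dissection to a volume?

Your pad will still be attached to chitinous cuticle, which may glow blue too. In the pleural arches of adult froghoppers and planthoppers, cuticle fluoresces blue at 405 nm, so that signal alone does not identify resilin. Acridine Orange outlines the resilin in those insects. Neither the separation problem nor the dye's selectivity is established for fleas, so use the stain as your starting point and check it as you go.

1. Remove the muscle, starting with hyaluronidase/trypsin at 0.5 mg/ml for five hours at 37°C. Avoid proteinase K and collagenase, which digest hopper resilin.
2. Photograph each unstained pad under wide-field ultraviolet with a DAPI filter set (excitation 352–402 nm, emission 414–477 nm). This is your reference for its outline.
3. Stain overnight with 0.01 mg/ml Acridine Orange in PBS containing 1% Triton X-100. Do not add Calcofluor White. Keep one preparation out of the dye.
4. Dehydrate the preparations in ethanol and mount them in methyl salicylate.
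5. Record the dye with 488 nm excitation, collecting 520–580 nm. Record the cuticle with 405 nm excitation, collecting 410–465 nm. Adjust the detector offset to reduce cuticle signal in the dye channel, and hold the settings constant for both sexes.
6. Scan the unstained preparation in the same mountant at those settings to see how much background enters the dye channel.
7. Confirm that the stained region is clearly brighter than this background and matches the ultraviolet photograph. This matters especially in an insect where the dye is unproven, so withhold volumes for preparations that fail.

For those that pass, count the voxels in the stained region and multiply by the voxel volume. Treat the blue outside that region as cuticle, and compare males and females using the dye volumes.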